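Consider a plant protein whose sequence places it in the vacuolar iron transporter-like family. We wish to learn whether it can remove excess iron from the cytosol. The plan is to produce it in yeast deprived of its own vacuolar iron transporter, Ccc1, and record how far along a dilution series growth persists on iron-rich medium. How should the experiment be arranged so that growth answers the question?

Begin with what produces a spot. Without Ccc1, cells store iron poorly and struggle when it is abundant. An introduced transporter can relieve this, so the signal is:

Rescue = growth with candidate − growth with empty vector, in the same mutant at the same iron dose.

Both terms describe whole cells, so subtraction need not remove the host's influence. Indeed, for Medicago VTL4 and VTL8, rescue is partial in the W303 derivative DY150 and absent in BY4741. It follows that zero rescue in BY4741 cannot establish that another VTL is inactive, and that we should choose the host known to reveal these proteins.

The signal also needs expression and stress. Hence we use pYES2, with galactose for induction and synthetic medium lacking uracil for selection, and spot fivefold dilutions with and without 5 mM FeSO4.

Finally, a zero is informative only if a comparable protein gives a signal. Wild type and Arabidopsis VIT1 cannot guarantee that, so VTL4 or VTL8 should accompany them.

We therefore start in DY150 Δccc1 and repeat any BY4741 negative there.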